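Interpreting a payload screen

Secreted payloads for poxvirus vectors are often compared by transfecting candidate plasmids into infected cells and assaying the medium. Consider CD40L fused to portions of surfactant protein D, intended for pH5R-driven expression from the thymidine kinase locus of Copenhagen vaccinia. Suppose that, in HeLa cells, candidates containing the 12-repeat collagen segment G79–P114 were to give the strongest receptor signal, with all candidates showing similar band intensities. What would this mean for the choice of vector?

Such a result would establish that the fusions bind and activate CD40. It would also identify the designs to use for making protein by that same infection and transfection procedure. It would not identify the best virus. When encoded in the viral genome under these conditions, the 12-repeat fusions yield less protein than a collagen-free linker design, and their supernatants are considerably less active. Poor synthesis of collagen domains in viral factories and reduced viral growth or spread are possible explanations, but neither is established.

The choice therefore requires two recombinants. One carries the leading candidate. The other encodes, in order, a signal peptide, human SP-D residues A21–S45 and D223–E252, a (GGGS)3 linker and the CD40L ectodomain. Cultures seeded alike are infected at a multiplicity of 0.1, and their media are compared after 48 hours for activity and, by immunoblot, for secreted protein.

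Whenever a collagen-containing SP-D fusion tops the screen and the product is a virus, construct this pair and let their output determine which is developed.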